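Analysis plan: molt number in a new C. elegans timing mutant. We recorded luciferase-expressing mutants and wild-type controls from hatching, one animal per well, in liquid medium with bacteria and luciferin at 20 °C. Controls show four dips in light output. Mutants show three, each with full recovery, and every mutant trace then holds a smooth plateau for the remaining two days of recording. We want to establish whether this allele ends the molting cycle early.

We will score one molt per completed dip. That rule can undercount when a steep rise takes the place of an expected dip, because such a rise may mark a molt in which the pharyngeal cuticle failed to shed. A rise of that kind, or an incomplete dip, would call for recovering animals from their wells and inspecting their heads. Here, every dip is complete and the third is followed only by a plateau. The recording also lasts long enough to reveal a much delayed fourth molt. These traces show clean cessation, so ordinary counting is appropriate.

1. Mark the fall and recovery of each dip as molt entry and exit.
2. Number the molts in order within each animal.
3. Tabulate molt number by genotype, and compare molt and intermolt durations using the animal as the unit.

We will report three completed molts and early exit from the molting cycle, specifying liquid culture at 20 °C.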